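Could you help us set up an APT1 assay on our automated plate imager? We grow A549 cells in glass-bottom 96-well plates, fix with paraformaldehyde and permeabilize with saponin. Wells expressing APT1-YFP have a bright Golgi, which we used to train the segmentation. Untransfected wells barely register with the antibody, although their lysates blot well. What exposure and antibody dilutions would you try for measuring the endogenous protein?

I would change the preparation first, since longer exposures won't reveal a buried epitope. Omit saponin and give fixed wells half an hour in Tris-EDTA, pH 9.0, containing 5% SDS. Then heat at 95°C for five minutes, using a plate rated for it. Cool, rinse out the SDS, block and stain.

Retrain your segmentation on a mitochondrial marker. Native APT1 is chiefly there, and YFP likely produces your Golgi pattern.

Outcomes elsewhere are uneven, so pilot this alongside ordinary permeabilization, confirming that cells stay attached and that LYPLA1 siRNA removes the signal.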